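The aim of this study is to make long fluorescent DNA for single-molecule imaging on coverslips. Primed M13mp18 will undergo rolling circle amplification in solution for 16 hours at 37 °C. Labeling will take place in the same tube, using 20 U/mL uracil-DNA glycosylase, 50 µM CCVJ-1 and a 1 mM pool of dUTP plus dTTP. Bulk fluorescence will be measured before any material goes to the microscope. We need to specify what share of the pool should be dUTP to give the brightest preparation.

Production reactions will contain less than 2% dUTP, with 1% as the working value. Under these conditions, higher fractions give more light for roughly 100 minutes, but the order reverses in extended runs. Screening for an hour would thus select the wrong recipe for a 16-hour synthesis.

The choice will be verified in five steps.

1. We will assemble reactions at 0, 1, 10 and 100% dUTP, keeping the pool at 1 mM. The 1% reaction will contain 10 µM dUTP and 990 µM dTTP.
2. We will record fluorescence for all 16 hours at fixed detector settings. This is the essential step, and no reaction will be dropped for starting slowly.
3. We will accept that labeling has occurred where a trace climbs clearly above the 0% trace.
4. We will compare possible uracil sites with available dye. Complete use of the pool would give 10, 100 and 1,000 µM sites in the three labeled reactions, against 50 µM CCVJ-1. Any fraction over 5% could exceed the supply.
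5. We will tabulate the order of brightness at 60 minutes beside the order at 16 hours, treating the latter as the primary outcome.

Why should less dUTP end up giving more light? The cause has not been pinned down. It may be that abundant dUTP provides sites sooner, while scarce dUTP spaces them more favorably. Consecutive labels do lower fluorescence in short duplexes, but a gap of two base pairs removes most or all of that loss, so this effect alone cannot account for an optimum below 2%. High fractions might also leave untrapped abasic sites where the DNA could break. The comparison above is useful whichever explanation is right.

We will accept the faint first hour and prepare the imaging material at 1% dUTP, changing that only if another fraction is brighter at 16 hours.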